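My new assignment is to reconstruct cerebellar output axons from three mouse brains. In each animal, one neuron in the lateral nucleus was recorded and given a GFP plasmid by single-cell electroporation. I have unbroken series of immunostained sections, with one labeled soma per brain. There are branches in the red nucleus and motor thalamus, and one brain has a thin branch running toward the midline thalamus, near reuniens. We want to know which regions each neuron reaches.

That midline branch makes me pause over where the label came from. When AAV1-Cre is injected into the cerebellar nuclei, it can infect parabrachial neurons even though the spot looks contained, probably by moving along the superior cerebellar peduncle. Signal in reuniens or the amygdala may then belong to those neurons.

But these animals received a plasmid in a single cell, and each brain has just one labeled soma. There was no virus to travel down the tract, and ordinary GFP does not cross synapses. The axon belongs to that neuron. I have no reason to score parabrachial infection or exclude animals over it, so I'll do a standard reconstruction.

First, I'll confirm from the counterstain that each soma lies within the lateral nucleus, and record its position.

Second, I'll order and align the sections using blood vessels and tissue outlines, noting any folds or tears.

Third, I'll trace the parent axon from the soma through the peduncle and its decussation, matching cut ends between neighboring sections. I'll mark every branch point and return to follow each collateral, including the midline one.

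Fourth, I'll examine the branches at high magnification. Arbors bearing boutons count as probable terminal fields, while smooth segments count as passing fibers. Where staining fades, I'll mark the branch incomplete.

Fifth, I'll register the tracings to the atlas and tabulate axon length and boutons by region. A colleague can retrace the difficult joins without seeing my version.

If the thin branch has boutons inside reuniens, I'll report it as an arbor of that cerebellar neuron, on the same footing as its other branches. Three cells cannot tell me how common any pattern is, and boutons alone do not prove functional synapses. They can show where these particular axons go, which is what I was asked.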